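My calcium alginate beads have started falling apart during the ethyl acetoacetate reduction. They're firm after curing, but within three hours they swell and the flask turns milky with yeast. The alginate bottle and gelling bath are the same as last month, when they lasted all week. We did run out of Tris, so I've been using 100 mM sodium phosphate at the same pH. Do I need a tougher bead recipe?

No, the phosphate is almost certainly the cause. It pulls out the calcium that holds the alginate together, so the beads swell and release their yeast.

Go back to Tris, or use 50 mM MOPS or HEPES at the same pH (MES if below 6.5), with 5 to 10 mM calcium chloride. If you have none of these, yeast usually reduces ethyl acetoacetate well in water with your usual sugar and the same calcium addition, provided you watch the pH. Adding calcium to the phosphate will just give a precipitate.

Start with fresh beads, and keep phosphate out of the cell washes too. To confirm, shake a few in each buffer for three hours. Only those in phosphate should fall apart.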